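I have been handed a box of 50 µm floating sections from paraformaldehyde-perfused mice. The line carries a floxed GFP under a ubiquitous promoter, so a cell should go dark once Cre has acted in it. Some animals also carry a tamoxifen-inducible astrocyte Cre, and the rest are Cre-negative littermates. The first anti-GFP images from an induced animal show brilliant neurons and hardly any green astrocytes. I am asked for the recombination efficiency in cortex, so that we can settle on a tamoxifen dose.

My number will rest on dark astrocytes, so I first need to know that an unrecombined astrocyte would look green. The neurons cannot tell me that. In aldehyde-fixed brain they can stain brightly while astrocytes that also express GFP barely show, probably because fixation masks epitopes and thin, dim cells drop out first. I would score those cells as recombined and might choose too low a dose.

The key tissue is therefore the Cre-negative brain, stained with and without heat retrieval.

I will split adjacent sections from each animal into two sets, adding tissue without the GFP transgene to both. After washing, one set goes into 0.1 M Tris (pH 8.0) with 50 mM glycine at 80°C for 15 minutes, then cools and is rinsed in 0.1 M phosphate buffer.

Both sets get 12 hours at 4°C in phosphate buffer with 0.4% Triton X-100 and 10% horse serum. Then come another 12 hours at 4°C in that solution with rabbit anti-GFP and mouse anti-S100β or anti-NeuN, starting at 1:1,000. GFAP alone would miss many cortical astrocytes. I will wash, apply fluorescent secondaries at 1:1,000 overnight at 4°C, wash and mount. Heat may dim native GFP, so I will rely on the antibody.

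Confocal settings must be identical and sensitive enough for faint cells, with thresholds taken from the matching transgene-negative sections. After checking that morphology and markers survived, I will divide GFP-positive, S100β-positive cells by all S100β-positive cells.

The evidence for heating is thin and qualitative, so my own pairs will decide. If it raises the fraction in Cre-negative mice and transgene-negative tissue stays blank, everything gets heated. If it adds nothing, I will drop it.

Only once control astrocytes are reliably visible will I estimate efficiency as 1 − (fraction in induced Cre mice ÷ fraction in Cre-negative mice), using identically treated sections.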